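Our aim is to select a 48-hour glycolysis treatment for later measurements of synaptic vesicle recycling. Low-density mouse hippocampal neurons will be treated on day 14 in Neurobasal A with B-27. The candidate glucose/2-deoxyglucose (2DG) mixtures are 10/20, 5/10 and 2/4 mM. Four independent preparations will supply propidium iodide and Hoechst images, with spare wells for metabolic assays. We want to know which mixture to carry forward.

The primary candidate will be 10/20 mM, which causes no detectable excess death in such cultures for up to four days. The three mixtures will be analysed separately. Although they share a ratio, death at 48 hours rises as the concentrations fall, so choosing the least inhibitor would favour the most harmful candidate. Evidence for this trend is limited, and we will assume no threshold.

Each mixture will be compared with normal medium and with its own control, containing equal glucose and mannitol in place of 2DG. Survival in low glucose alone will not qualify a mixture. Death will be calculated as propidium iodide-positive nuclei divided by Hoechst-positive nuclei at 48 and 96 hours, with the preparation as the unit of replication. Excess death in a mannitol control will prompt correction of the medium first.

Inhibition will be assessed indirectly, as lower NADH/NAD+ than in the matched control after two hours in the exact mixture. Survival will not be taken to imply normal synaptic function. We will carry 10/20 mM forward if it shows inhibition and matches both controls for survival.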